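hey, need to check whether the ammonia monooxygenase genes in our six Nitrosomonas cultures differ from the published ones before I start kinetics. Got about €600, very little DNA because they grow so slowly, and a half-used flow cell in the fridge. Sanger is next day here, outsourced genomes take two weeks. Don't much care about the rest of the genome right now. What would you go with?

I'd go with PCR and Sanger, which needs hardly any DNA and should take under a week, including primer delivery.

The catch is that Nitrosomonas usually carries two or three nearly identical amoCAB operons, often plus a lone amoC, so internal PCR primers will blend the copies. Use the published genomes to place primers in the unique flanks of each operon, giving products of roughly 3.5 to 4 kb. Run 30 to 35 cycles with a proofreading polymerase on about 1 ng of DNA, or 1 µl of a boiled cell pellet.

Clean up the products and sequence with shared internal primers every 600 to 700 bases. With two copies per culture, that's about 72 reads, or €360 at €5 each, leaving enough for primers and the lone amoC. Try one culture first, and confirm any differences from a fresh PCR.

If you have three copies each, or already own a barcoding kit, running the same amplicons on your flow cell may be cheaper. A couple of hundred active pores is plenty, but buying a kit could swallow your budget. Outsourced low-input genomes are the fallback if the flanking primers fail because your strains differ too much from the references. In that case, check each copy using long reads that reach its unique flanks, since reads mapped to the wrong copy can hide real differences from a variant caller.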